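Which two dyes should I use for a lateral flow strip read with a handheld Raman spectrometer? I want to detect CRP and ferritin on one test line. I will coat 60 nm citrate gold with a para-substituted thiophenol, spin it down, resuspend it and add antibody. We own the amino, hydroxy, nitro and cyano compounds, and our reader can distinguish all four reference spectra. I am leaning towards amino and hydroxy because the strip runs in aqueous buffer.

Use nitro and cyano. Citrate gold stays dispersed through its negative charge, which thiols weaken by displacing citrate. Electron-withdrawing substituents preserve more of that charge, whereas donors such as amino and hydroxy can precipitate the gold despite being polar.

Rank your compounds by the Hammett constant σp: nitro is 0.78, cyano 0.66, hydroxy −0.37 and amino −0.66. Keep the strongly positive ones, and only then compare spectra. The ranking rests on few compounds, so confirm after resuspension that each batch is red and absorbs as strongly as identically handled uncoated gold.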